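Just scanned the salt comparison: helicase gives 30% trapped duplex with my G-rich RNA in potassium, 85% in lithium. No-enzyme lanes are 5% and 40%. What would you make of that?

My best reading is that potassium stabilises a quadruplex that resists both the trap and the helicase, while in lithium the RNA is loosely folded enough for much of it to be trapped unaided. The enzyme increases duplex formation in both salts.

Correct for background by dividing the enzyme-dependent gain by the substrate left in the no-enzyme lane. That gives 25/95, or 26%, in potassium and 45/60, or 75%, in lithium. I wouldn't call that a threefold rate difference, because these are single endpoints and lithium may already be at its plateau.

I'd do the following next:

1. Run time courses in both salts, say 0, 0.5, 1, 2, 5, 10 and 20 minutes, with matched no-enzyme lanes. Fit the curves and subtract the spontaneous rate constant. An immediate jump in the lithium background suggests an already unfolded population, whereas a steady rise suggests ongoing opening or slow capture.
2. Look above the duplex in the potassium no-enzyme lane. A slow band that is weaker in lithium suggests intermolecular quadruplex, which gives the same duplex and could supply some or all of your 30% while the intramolecular form stays folded. If it's there, quantify every band as a fraction of the whole lane, and measure intramolecular unfolding from the loss of its own band (usually the fastest), compared with trap alone.
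3. Include enzyme without ATP, or an ATPase-dead mutant. Binding or annealing activity can also increase duplex, so this tells you how much is ATP-driven.
4. Test an ordinary duplex with the same loading tail in both salts. Similar rates point to RNA folding as the difference, while faster unwinding in lithium means that the cation also affects the enzyme.
5. Confirm the quadruplex by looking for potassium-dependent RNase T1 protection or a higher melting temperature at 295 nm.

Check the quench too, because trapping can continue while samples wait to be loaded. Add unlabelled G-rich strand in excess over the trap to the stop mix, and make a true zero by adding the stop before the trap.

If the lithium background stays too high for reliable rates, lower the trap concentration or temperature. Failing that, titrate potassium from about 1 to 100 mM, holding total salt constant with lithium, to find a range with low background and measurable unwinding.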